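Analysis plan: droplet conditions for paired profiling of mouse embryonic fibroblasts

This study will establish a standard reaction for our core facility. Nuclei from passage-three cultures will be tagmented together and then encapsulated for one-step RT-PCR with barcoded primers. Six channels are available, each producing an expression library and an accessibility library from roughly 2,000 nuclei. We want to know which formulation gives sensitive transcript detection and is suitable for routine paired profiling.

The intended standard is 4 mM MgCl₂ with 1 µM unamplifiable decoy DNA and 0.5 µM Tn5 adapter-complementary oligonucleotide carrying a 3′ block. Concentrations refer to the droplet, and all components will be premixed. Every channel will have 90 minutes of reverse transcription at 42°C.

RNA UMIs per nucleus and the ATAC fraction of reads in peaks (FRiP) will be joint endpoints. Ranking on UMIs alone would mislead, because extra magnesium or incubation time raises them while depressing FRiP. In mouse fibroblasts, the additives largely remove the magnesium penalty without sacrificing RNA. That knowledge comes from a single platform, so we will confirm it on ours.

One tagmented batch will supply two channels each of 2 mM MgCl₂, unsupplemented 4 mM, and the intended standard. Comparisons will use matched depth, a shared peak set and no FRiP filtering. They will show whether the additives help, without identifying a mechanism.

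Should FRiP agree throughout within duplicate scatter, the additives become optional for that endpoint. An unrescued decline will mean less magnesium or a shorter incubation. With a rescued decline, we will adopt the intended standard.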